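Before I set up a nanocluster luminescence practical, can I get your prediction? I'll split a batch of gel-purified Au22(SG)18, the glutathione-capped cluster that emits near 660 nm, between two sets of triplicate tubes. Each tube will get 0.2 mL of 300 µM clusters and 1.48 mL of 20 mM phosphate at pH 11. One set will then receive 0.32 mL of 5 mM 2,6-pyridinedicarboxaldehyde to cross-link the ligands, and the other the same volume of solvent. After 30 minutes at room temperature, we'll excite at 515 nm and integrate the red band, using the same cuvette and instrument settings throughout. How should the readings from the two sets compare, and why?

Let's see, each tube has 60 nmol of clusters, so about 1.1 µmol of glutathione amines against 1.6 µmol of dialdehyde. At pH 11 those amines are mostly deprotonated and should readily form imine bridges. That stiffens the ligand shell, suppressing motions that lose excitation energy as heat.

Could absorption by 30 µM clusters distort the comparison? It will attenuate the excitation, but both sets share that concentration, and the linker barely absorbs at 515 or 660 nm, so it largely cancels.

I'd expect the cross-linked tubes to be clearly brighter, roughly several-fold and perhaps tenfold, in much the same red band, because their quantum yield is higher.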